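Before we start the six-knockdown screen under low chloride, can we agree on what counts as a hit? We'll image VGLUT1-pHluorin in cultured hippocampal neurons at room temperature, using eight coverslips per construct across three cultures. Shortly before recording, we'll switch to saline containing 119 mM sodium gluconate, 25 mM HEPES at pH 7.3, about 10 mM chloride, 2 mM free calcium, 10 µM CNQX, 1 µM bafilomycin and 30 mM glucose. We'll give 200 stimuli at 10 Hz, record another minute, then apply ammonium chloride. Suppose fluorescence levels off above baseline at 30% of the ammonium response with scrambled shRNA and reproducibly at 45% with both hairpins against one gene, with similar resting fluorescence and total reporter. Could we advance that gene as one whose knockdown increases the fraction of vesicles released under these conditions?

A raised pHluorin plateau can ordinarily mean more exocytosis, slower retrieval or slower reacidification. The last deserves attention here, because retrieved vesicles take up strongly buffered, low-chloride saline, and luminal chloride influences their acidification. With a working proton pump, a knockdown could change the plateau without changing release.

However, the saline contains 1 µM bafilomycin, a standard dose for rapidly blocking that pump. A vesicle that has fused then stays bright whether its reporter remains on the surface or is retrieved, and fusing again adds nothing. Differences in retrieval and reacidification therefore drop out, leaving the cumulative fraction that fused at least once. A substantially incomplete block would tend to produce a decline during the minute after stimulation, whereas these traces level off.

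Bafilomycin can also let resting vesicles brighten through proton leak or spontaneous fusion, but either would give a continuing climb rather than a stable plateau. A different surface fraction or reporter abundance could distort the ammonium normalisation, but similar resting fluorescence and total reporter argue against both. CNQX suppresses the recurrent excitation that might add spikes when low chloride weakens inhibition. Gluconate binds calcium, but the stated 2 mM is already the free concentration. Finally, agreement between two hairpins across three cultures makes an off-target effect or an unusual preparation unlikely.

The increase could arise from higher release probability, a larger recycling pool or more reliable firing during the train. Those are mechanisms for follow-up, and each is compatible with the claim as worded.

The gene can be advanced with good confidence. A reproducible increase in the ammonium-normalised plateau with both hairpins, at comparable resting and total fluorescence, is a sound definition of a hit. Here it indicates that the fraction of reporter-labelled vesicles released by 200 stimuli rises from about 30% to 45% under these conditions.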